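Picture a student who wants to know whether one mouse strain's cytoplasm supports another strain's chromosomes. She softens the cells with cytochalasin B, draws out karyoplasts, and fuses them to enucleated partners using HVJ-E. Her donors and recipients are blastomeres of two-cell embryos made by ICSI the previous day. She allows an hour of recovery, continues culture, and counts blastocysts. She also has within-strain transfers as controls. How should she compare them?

You may remember that unfertilized eggs can be activated by spindle transfer, even with HVJ-E, and slip out of metaphase II while awaiting injection. There, putting the sperm in first and swapping spindles straight afterward can protect fertilization. Laboratories disagree about the gain, so you would test it yourself. Now look at her cells. They are two-cell embryos, and they finished meiosis yesterday. Her recovery hour carries no such risk. She should keep it, calculate blastocysts per reconstructed embryo, and compare the between-strain group with the within-strain controls from the same days.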